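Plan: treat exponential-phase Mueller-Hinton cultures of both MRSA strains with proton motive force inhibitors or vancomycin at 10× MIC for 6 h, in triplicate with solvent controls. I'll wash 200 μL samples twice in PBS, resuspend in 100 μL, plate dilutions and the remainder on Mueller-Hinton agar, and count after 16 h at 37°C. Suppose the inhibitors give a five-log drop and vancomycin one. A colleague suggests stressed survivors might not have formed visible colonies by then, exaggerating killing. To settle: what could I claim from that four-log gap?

The obvious reading is that the inhibitors kill much faster than vancomycin, leaving about 0.001% of the starting cells able to form colonies, against 10%.

Could late colonies undo that? Healthy S. aureus forms visible colonies in roughly 10–12 h, so a 16 h count allows a few hours of extra lag, and the washed cells are recovering on rich, drug-free agar. Some stragglers could be missed, but missing half would shift the result by only 0.3 log, and missing nine in ten would still leave a three-log gap. To erase it, there would have to be about 10,000 unseen survivors for each colony counted, with no similar loss after vancomycin. That needs a long delay in virtually every survivor, which is unlikely once the inhibitor is removed and intact cells can rebuild their gradient.

The reading holds. I could claim that, at 10× MIC over 6 h, the inhibitors are bactericidal against exponential-phase cultures of both strains and reduce viable counts by about four logs more than vancomycin does.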